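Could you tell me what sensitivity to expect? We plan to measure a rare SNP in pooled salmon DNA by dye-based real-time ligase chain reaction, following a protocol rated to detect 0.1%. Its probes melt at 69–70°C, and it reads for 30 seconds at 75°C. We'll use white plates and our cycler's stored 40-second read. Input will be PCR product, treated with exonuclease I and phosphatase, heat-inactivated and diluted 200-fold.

Leftover PCR primers and nucleotides would be most people's worry, but your enzyme treatment disposes of them.

What catches my eye is that you are lengthening an observation made while the catalyst is still working. That gives unwanted reactions longer to run in every cycle, and in a chain reaction whatever they make is copied as readily as the real thing.

Your read is meant simply to melt unligated probes so that the dye reports product. Yet false ligation appears to continue even 5–10°C above predicted probe melting temperatures, probably because the ligase catches probes during brief contacts with wild-type DNA or one another. Expect your wild-type pools to come up sooner, perhaps by a couple of cycles. Those ten added seconds could put detection nearer 0.3% than 0.1%, and roughly triple the quantification limit too. The evidence for that size is thin, but if you quoted the protocol's rating, you could declare pools negative at frequencies you can no longer see.

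Replace the stored read with 30 seconds, or less if your instrument reads reliably that fast. When ordering probes, have one on each strand shortened to melt at 65–67°C. Then establish your own limit, since normal efficiency won't tell you whether background has risen. Run frequency standards and about 25 wild-type samples, subtract three standard deviations from the wild-type mean threshold cycle, and convert that value to a frequency on your standard curve.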